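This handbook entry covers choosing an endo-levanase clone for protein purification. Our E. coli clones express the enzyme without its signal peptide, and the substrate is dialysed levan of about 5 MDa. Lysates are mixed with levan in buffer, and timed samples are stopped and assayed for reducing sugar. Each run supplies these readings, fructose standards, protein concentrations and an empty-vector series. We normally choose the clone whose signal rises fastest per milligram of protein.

Partial digestion can make levan agar cloudier, so the clarity of an unstained plate does not track enzyme activity. On such plates, turbid and clear zones both need following up. Here the measurement is reducing sugar in liquid. Every hydrolysed bond creates a reducing end, whatever the fragments do to light scattering in agar, so the normal ranking is valid.

1. Convert readings to micromoles with the fructose curve, staying within its linear range so that signal is proportional to sugar.
2. Subtract each reaction's zero-time value, because lysate and substrate can contribute background.
3. Fit the early, straight part of each time course, because substrate depletion slows the later reaction. Dilute and repeat any lysate that levels off too soon.
4. Subtract the slope for an equal amount of empty-vector protein to remove any host contribution.
5. Divide by the milligrams of protein in the reaction, so that a more concentrated lysate gains no advantage.
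6. Choose the clone with the highest reproducible rate in µmol per minute per milligram, because it offers the most activity for the protein loaded.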